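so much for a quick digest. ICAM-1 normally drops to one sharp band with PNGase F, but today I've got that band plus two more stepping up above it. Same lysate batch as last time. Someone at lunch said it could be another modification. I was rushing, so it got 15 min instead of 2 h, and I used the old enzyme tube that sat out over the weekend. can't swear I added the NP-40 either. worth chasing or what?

Not worth chasing. That is almost certainly a partial digest. ICAM-1 has many N-glycans (eight sites in human), and steps above the usual product are what you get when some molecules still carry one or two. The same lysate went to a single band before, so there is no reason to invoke a new modification.

Any of your three shortcuts could have done it. Missing NP-40 matters because SDS inhibits PNGase F, the tube may have lost activity over the weekend, and 15 minutes leaves no margin for either. I wouldn't spend sample finding out which it was.

Just repeat it with properly stored enzyme. Denature about 20 µg of lysate in 0.5% SDS and 40 mM DTT for 10 minutes at 95 to 100 °C, and let it cool. Add reaction buffer and NP-40 to 1%, then your usual amount of enzyme, typically 1 µL in 20 µL, and give it the full 2 hours at 37 °C. Run it beside undigested lysate and, if any is left, the earlier good digest. Premixing the NP-40 with the reaction buffer makes it hard to forget next time.

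If you get one sharp band, bin the old tube and carry on. If the steps remain, use fresh DTT, double the enzyme and digest overnight, with RNase B or fetuin in a parallel tube to check activity. Only bands that survive that, with the control fully digested, would deserve another look, starting with a fresh lysate aliquot. Just don't quantify today's blot.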